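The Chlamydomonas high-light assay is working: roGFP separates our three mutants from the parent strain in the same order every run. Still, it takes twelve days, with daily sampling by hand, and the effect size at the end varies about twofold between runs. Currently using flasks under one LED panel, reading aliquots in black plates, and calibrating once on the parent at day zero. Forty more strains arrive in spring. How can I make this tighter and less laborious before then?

My best bet is that uneven light and drifting culture density cause most of the variation, since both change the dose each cell receives. Your consistent ranking suggests the assay is sound, so I'd shorten it first. Find the earliest day in your existing runs when the mutants separate reliably, and check whether area under the curve is steadier than the endpoint. If day three or four works, keep that, a baseline and one intermediate reading.

Next, map the panel with a PAR meter and check culture temperatures. Use positions within about 10% of target intensity, randomise placement and add a fan if needed. Start from mid-log precultures at matched density, around a million cells per mL, and sample at the same hour. If you still need twelve days, dilute back on a fixed schedule to limit self-shading.

The single calibration is the other likely contributor, because pigment background and sensor expression change with strain and bleaching. At baseline and endpoint, measure fully reduced and oxidised aliquots of each strain, starting with 10 mM DTT and 5 to 10 mM peroxide and confirming saturation. Subtract matched sensor-free cells in both channels, then calculate the degree of oxidation. Keep the delay before reading fixed, as chloroplast redox state shifts within minutes of leaving the light.

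To distinguish these causes, run the parent at several positions with individual calibrations. Differences that vanish after calibration are measurement artefacts, while those that follow position implicate light or heat.

For forty strains, move to shaken 24-well plates with clear, gas-permeable seals, transferring to black plates with an adjustable multichannel. Put the parent and one known mutant on every plate, express effects relative to them, and do three independent runs. Shallow cultures receive more light per cell, so retune the intensity with your three mutants first. If their ranking doesn't hold, keep the shortened flask assay and run batches of ten with the same references.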